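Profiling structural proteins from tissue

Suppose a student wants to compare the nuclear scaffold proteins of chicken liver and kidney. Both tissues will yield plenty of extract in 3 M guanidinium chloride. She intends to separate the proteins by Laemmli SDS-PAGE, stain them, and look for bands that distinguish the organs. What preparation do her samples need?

Automatic cleanup may waste time. Abundant fly nuclear matrix extracts run usably without it, although guanidinium precipitates dodecyl sulfate. Chicken needs checking.

She should boil a similar guanidinium-free mixture in Laemmli buffer and load spaced lanes: untreated, half load, in 3 M guanidinium, and ethanol-precipitated from 3 M. She runs at 80 V until aggregate forms and dye enters the stack, switches off, flushes the wells, changes the buffer, and finishes.

Judging Coomassie bands that weaken at half load, she skips cleanup if the direct lane matches the full untreated one. Otherwise, she chooses the closer treatment.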